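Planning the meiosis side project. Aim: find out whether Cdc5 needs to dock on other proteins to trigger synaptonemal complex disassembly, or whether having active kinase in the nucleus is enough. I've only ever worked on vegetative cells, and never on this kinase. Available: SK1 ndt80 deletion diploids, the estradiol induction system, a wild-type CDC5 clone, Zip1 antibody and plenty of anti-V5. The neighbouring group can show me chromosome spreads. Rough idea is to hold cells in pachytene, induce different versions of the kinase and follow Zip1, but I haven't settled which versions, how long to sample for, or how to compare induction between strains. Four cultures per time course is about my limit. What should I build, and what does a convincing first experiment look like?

Build four versions: wild type, kinase-dead N209A, the phosphopeptide-binding mutant W517F H641A K643M, and a truncation lacking the polo-box domain. Be sure to include W517F, which alters the peptide-binding cleft, because H641A K643M alone leaves substantial docking, at least on mitotic cohesin, and could make docking look dispensable. The truncation matters because the domain also binds some partners, such as Dbf4, through another surface. Give all four the same V5 tag and SV40 nuclear localisation signal, and integrate them in single copy under the GAL1 promoter in your ndt80 deletion strain with Gal4-ER. Leave endogenous CDC5 alone, since it is essential and barely expressed in this arrest. Induced wild type is known to trigger disassembly here, so you have a solid positive control.

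Pilot wild type with and without estradiol while learning spreads, which checks both the tagged construct and leakiness. Use fresh diploids that grow on glycerol, pregrow in YPA for about 13 to 14 hours, then wash into sporulation medium at an OD600 near 1.9 and 30 °C. Shake hard in flasks ten times the culture volume, as poor aeration ruins synchrony. At about 7 hours, when most nuclei should have linear Zip1, add 1 µM estradiol.

Then run the four strains together, taking spreads and TCA extracts at 0, 0.5, 1, 2, 3 and 5 hours. Score 100 to 200 nuclei blind for linear, fragmented or absent Zip1, counting polycomplexes separately. Blot for Zip1, V5 and Pgk1, comparing strains on the same membrane against a wild-type dilution series, and adjust estradiol if levels differ by more than about twofold. Aim for three independent runs, comparing the time at which half the nuclei have lost linear Zip1.

If both docking mutants match wild type while kinase-dead does nothing, repeat at lower induction, because excess kinase can bypass targeting. If only the truncation fails, suspect another binding surface or a defective protein. If both fail, docking is probably required, provided they are nuclear by immunofluorescence and their V5 immunoprecipitates phosphorylate casein. Rescuing disassembly by tethering the truncation to a synaptonemal complex protein would then be the strongest follow-up.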